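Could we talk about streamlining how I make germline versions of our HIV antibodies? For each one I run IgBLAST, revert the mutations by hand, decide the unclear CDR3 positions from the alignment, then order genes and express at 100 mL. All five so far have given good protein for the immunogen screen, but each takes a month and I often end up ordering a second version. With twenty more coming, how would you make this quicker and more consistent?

I'd script the design, order the plausible alternatives up front, and run all twenty as one batch. Your expression works, so the savings are in eliminating serial rounds and reorders.

Run IgBLAST with AIRR output against one fixed germline database, and have the script restore the V and J segments. Apply one junction rule throughout: revert confidently assigned D positions, provisionally keep the mature residues in N regions, and flag ambiguous calls. Test it on your five finished antibodies.

For HCDR3-dependent antibodies, settle ambiguous D-J positions from public repertoires of unexposed donors, since vaccinees make their own junctions. Search similar-length HCDR3s for the same D-J stretch with that position as a wildcard, counting each clonotype once per donor. Take the commonest residue, which may be neither mature nor D-encoded, and check that it holds across donors. The benefit for priming is unproven, so eventually test hits against diverse natural junctions. If you want lineage history and have clonal relatives, use IgPhyML or partis instead, with donor alleles if available.

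For junctions that stay ambiguous, order two or three versions together, already cloned into your expression vectors. Look at why you needed second versions before, since that tells you which alternatives to include.

Express at 3 to 4 mL in 24-deep-well plates and purify with protein A magnetic beads. At 50 mg/L, that gives roughly 100 to 200 micrograms, usually ample for a binding screen. Include a previous good expresser on each plate, and reserve 100 mL cultures for hits and poor producers. Six to eight weeks for the set is realistic, or outsource expression if hands are scarcer than money.

Record which mature junction residues remain in each construct, because binding that depends on them may overstate how well an immunogen engages natural precursors.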